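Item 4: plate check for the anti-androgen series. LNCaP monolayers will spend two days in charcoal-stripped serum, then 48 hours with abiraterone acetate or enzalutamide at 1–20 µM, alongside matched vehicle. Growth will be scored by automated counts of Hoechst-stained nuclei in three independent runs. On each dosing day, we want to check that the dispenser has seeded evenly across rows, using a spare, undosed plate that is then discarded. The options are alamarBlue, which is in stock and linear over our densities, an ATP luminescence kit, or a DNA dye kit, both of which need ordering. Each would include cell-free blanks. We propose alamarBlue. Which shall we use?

The plate being read is a spare that receives no drug and is then thrown away. Its only job is to show whether the dispenser has put similar numbers of cells into each row, so the assay needs to track relative cell number among identically treated wells.

The usual objection to alamarBlue is that it measures resazurin reduction, which depends on metabolism as well as cell number. Anti-androgens can change LNCaP metabolism, and test compounds can interfere with the signal, so it could be a questionable endpoint for the treatment comparison. Here, however, neither abiraterone acetate nor enzalutamide ever meets the reagent, and growth is scored separately by counting nuclei. Any toxicity or residual fluorescence from the dye is also irrelevant, since the cells exposed to it go no further.

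Two days in charcoal-stripped serum may lower the reducing activity per cell, but all rows share that history. A common shift would change the overall signal without creating a row pattern. The assay is stated to be linear over the relevant densities, so saturation should not conceal uneven seeding, and cell-free blanks account for background from the medium. Evaporation or temperature gradients could produce some positional variation, although these can affect the cells under any of the three readouts. Likewise, a spare plate only samples the dispenser's performance, whichever reagent is added to it.

The alternatives offer little for this purpose. ATP luminescence is more sensitive, but sensitivity is not limiting, and ATP content also depends on metabolic state. A DNA dye is less tied to metabolism, which matters when comparing cells in different conditions, but these wells are all in the same one. Both kits would cost money and delivery time without being likely to change the judgement about seeding. AlamarBlue also needs only a single addition with no washing, which suits loosely adherent LNCaP cells.

The plate check should use the alamarBlue already in stock, with the cell-free blanks as proposed, and neither kit needs to be ordered.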